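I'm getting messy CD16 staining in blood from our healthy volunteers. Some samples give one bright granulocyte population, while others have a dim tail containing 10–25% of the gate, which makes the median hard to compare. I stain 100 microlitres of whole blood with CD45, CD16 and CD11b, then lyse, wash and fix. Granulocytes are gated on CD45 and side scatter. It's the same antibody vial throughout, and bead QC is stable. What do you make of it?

My best bet is eosinophils. They fall within a CD45/side scatter granulocyte gate, have little CD16 and vary between donors, although 25% would be high for healthy people.

Backgate the tail in your existing files. Eosinophils have higher side scatter, slightly brighter CD45 and more autofluorescence. Next time, add Siglec-8 or CCR3, exclude the positive cells and take the CD16 median from the remaining neutrophils.

If the tail isn't eosinophils, suspect ageing or activated neutrophils shedding CD16, particularly if it tracks time since collection. Raised CD11b points to activation. Stain within two hours, handle gently, and compare immediate with delayed staining of one sample to check. Immature neutrophils are also CD16 dim, but are unlikely in those numbers in healthy volunteers.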